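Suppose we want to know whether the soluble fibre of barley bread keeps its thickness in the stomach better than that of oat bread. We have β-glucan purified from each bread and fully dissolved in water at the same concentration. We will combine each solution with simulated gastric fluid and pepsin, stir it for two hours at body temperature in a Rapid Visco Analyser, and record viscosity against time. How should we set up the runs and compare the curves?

The usual choice is the standard paddle in the standard smooth cup, and that pairing has a weakness. Give it a mouthful of chewed bread and the paddle drags the mass around, mixing it poorly with the gastric fluid. This has been reported only in passing, and how far it shifts the readings isn't established. With chewed bread, you would stop a pilot early and look for a lump riding on the paddle. If you found one, you would fit three thin vertical strips to the cup wall, leaving about 1 mm of clearance, and confirm that the sample now mixed.

But look at what goes into our cup. The fibre came from bread, yet it is fully dissolved. We are stirring a uniform liquid, which contains no lump for the paddle to carry. Strips would have nothing to fix, and by changing the geometry they would leave us with viscosities that were only comparative.

So we proceed in the ordinary way. First, dilute both solutions equally with gastric fluid containing pepsin, so that their fibre concentrations still match. Take care over this, because the viscosity of a β-glucan solution depends steeply on concentration. Second, adjust each to pH 3 and load the same volume, 25 ml. Third, stir at one fixed speed, say 120 rpm, at 37 °C for the two hours, logging throughout. The speed must match because these solutions can thin as they are sheared faster. Fourth, repeat with fresh portions so that you know how much runs vary.

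Finally, compare the ending viscosities, and set each against its own value once the sample first reached temperature. That tells you which fibre finishes thicker and which keeps more of its thickness. For these two solutions, we use the smooth cup just as it comes.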